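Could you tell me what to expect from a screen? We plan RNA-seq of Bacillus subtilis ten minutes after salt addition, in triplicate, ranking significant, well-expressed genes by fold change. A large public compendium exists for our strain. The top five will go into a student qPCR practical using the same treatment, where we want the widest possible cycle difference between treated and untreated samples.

Expect plenty of stress genes, since you are ranking genes that differ in how far they ordinarily swing. That can mislead when a score stands in for some other property and an incidental trait inflates it. Pressure-sensing cages, for instance, overstate sleep in mice given a sedating antihistamine, probably by counting motionless waking.

Likewise, fold change flatters habitually variable genes when it is read as evidence of an unusual response. But your practical needs the change itself. A 32-fold induction gives about five cycles at ideal efficiency, whether or not the gene also responds to twenty other treatments.

Keep the ordinary ranking, with no adjustment for variability. Take the five most strongly induced genes from your filtered list and design the class's primers against them.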